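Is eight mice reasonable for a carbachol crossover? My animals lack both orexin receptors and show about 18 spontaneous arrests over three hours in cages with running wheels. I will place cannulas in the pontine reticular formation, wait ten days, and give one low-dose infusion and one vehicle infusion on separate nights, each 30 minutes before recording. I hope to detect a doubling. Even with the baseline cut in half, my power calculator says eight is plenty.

Eight is probably too few. Cannulation plus vehicle shortly before recording can lower arrests by about 95%, even with a wheel available, so your halved baseline could be ten times too high. Stress may contribute, but the cause is unsettled and the evidence is narrow.

1. Start from 5% of 18, or 0.9 arrests per vehicle session. Also check 2% and 10%, which are 0.36 and 1.8. Be prepared for around half of control nights to score zero.

2. Measure the real figure. Record pilot mice before surgery, after recovery with no infusion, and after vehicle. This shows how much is lost at each stage, and the last count replaces your assumption.

3. Recalculate with n = 7.85 × [1/m + 1/(Rm)] / (ln R)², for 80% power at a two-sided 5% level. Here m is the vehicle count per mouse summed over sessions, and R is the rate ratio. A doubling needs 28 mice at 0.9, 69 at 0.36 and 14 at 1.8. Nightly variability adds to these, so confirm by negative binomial simulation.

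4. Choose an answerable question. Eight mice might reveal a fivefold increase, but a doubling calls for more animals or repeated sessions. Randomize treatment order and leave four or five days between infusions. A halving would need about 55 mice, so before any blocker experiment, try lifting the vehicle rate. Habituation, longer recovery, remote infusion and palatable food are all untested candidates.

5. Treat duration as a separate outcome. A mean from N arrests has a relative standard error near 1/√N, so seven or so vehicle arrests cannot show that duration stayed the same.

6. Compare carbachol with vehicle in the same implanted mice, score running and inactivity for general behavioral changes, and show the preoperative rate too. An increase that stops short of 18 could partly be carbachol undoing the procedure's effect.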